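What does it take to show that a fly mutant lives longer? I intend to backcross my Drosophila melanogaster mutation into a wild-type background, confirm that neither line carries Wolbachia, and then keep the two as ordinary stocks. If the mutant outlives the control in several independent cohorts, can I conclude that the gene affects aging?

Not yet. Stocks kept apart can carry different microbes, and an infection that shortens the control's life makes an ordinary mutant look long-lived. Backcrossing matches only the genes, and each new cohort can inherit the same infection. Affected iso w1118 and Oregon R flies can lose roughly 20–40% of their lifespan, though the loss under your conditions may differ.

The cause is something that bleaching embryos removes. It is probably Nora virus, but that virus might just travel with harmful gut bacteria or another pathogen. Here is what to do.

1. Test each stock for Nora by RT-qPCR, with a positive control and a host reference gene. About 5 ng of total RNA per 10 μl reaction works. Use pools of flies aged more than three weeks under assay conditions, because routine stocks often have low titres.
2. Check your control against a second wild type and published healthy medians of about 70–90 days, allowing for strain and rearing.
3. If either stock is positive, bleach both so that their handling is equal. Soak embryos in 3% bleach for 3 minutes, rinse twice in distilled water for 1 minute each, and let microbes return from the food. This restores lifespan in affected Nora-positive stocks, but takes some weeks and resets the microbiome. It is also the first thing to try for an unusually short-lived control that tests negative.
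4. Retest the descendants and aged flies from every cohort, since negative stocks can turn positive. Sensible first precautions are to handle clean stocks separately and keep them away from untested flies' feces and used food.
5. Repeat the comparison with bleached and unbleached flies in parallel. Recovery won't identify the agent. That would require comparing cleaned flies with and without Nora added back.

If both stocks are negative and the control lives normally, your ordinary comparison is fine. If cleaning closes the gap, don't credit the gene with a direct effect on aging. If the gap remains, move on to rescue or an independent allele.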